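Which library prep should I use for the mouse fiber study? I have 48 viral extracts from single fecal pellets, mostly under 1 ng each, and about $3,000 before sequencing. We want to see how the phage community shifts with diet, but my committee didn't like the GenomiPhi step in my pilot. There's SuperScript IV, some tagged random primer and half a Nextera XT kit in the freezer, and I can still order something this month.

I'd order IDT's xGen ssDNA & Low-Input DNA kit and use it without preamplification. It takes inputs down to about 10 pg and captures both ssDNA and dsDNA phages, avoiding GenomiPhi's strong preference for small circles. Get a quote including indexes and beads, as 48 samples plus controls could use most of your budget.

Shear to about 350 bp, use similar inputs where possible, and keep the indexing cycles constant, following the manual for your lowest input. Try three or four spare extracts first, then randomize diets and cages across batches. Include an extraction blank and a known mix of M13 ssDNA and lambda DNA to show your committee the remaining bias. Aim for 5 to 10 million 2x150 pairs each, and trim the low-complexity tail the kit adds, about 10 to 15 bases at the start of read 2.

If the quote is too high, use Nextera XT directly on the extracts, with about 15 cycles rather than 12, after checking you have enough reactions and indexes. It often works below 1 ng, but largely misses ssDNA phages, so your conclusions would cover dsDNA phages only. Use one method for all 48.

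Save the SuperScript IV and tagged primer for RNA viruses, since SISPA would invite the same objection as GenomiPhi. Reverse transcriptase also copies ssDNA, so Microviridae can stay just as dominant, even without a second-strand step. This varies between labs, so check with the M13 and lambda mix if you do try it.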